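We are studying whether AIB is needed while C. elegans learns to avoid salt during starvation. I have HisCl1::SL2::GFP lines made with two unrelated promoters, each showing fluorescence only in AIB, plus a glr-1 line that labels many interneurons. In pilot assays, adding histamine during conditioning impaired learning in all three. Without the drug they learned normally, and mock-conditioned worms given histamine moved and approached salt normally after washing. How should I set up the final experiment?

Most people would take the two AIB lines and compare conditioning with and without histamine, and that is the right plan here.

Choosing narrow lines causes trouble when they leave learning intact while a broader line disrupts it. Other cells may be compensating, and you would then remove HisCl1 from the candidate within the broad line to see whether learning recovers. Both of your independent AIB drivers already produce the defect, so you can proceed directly.

1. Score GFP in animals from each AIB line, recording how often AIB and any other cells are labeled. Include wild-type worms in the assays to reveal effects of histamine itself.

2. Divide synchronized adults of each strain into four groups. Cross salt conditioning or mock conditioning with 10 mM histamine or none. Match the duration of food deprivation and keep your established salt concentrations.

3. Wash every group three times, allow the same recovery time as in your pilot, and assay on histamine-free plates. This aims to confine silencing to training.

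4. Count the plates blind to treatment. Calculate the chemotaxis index as the number on the salt side minus the number on the control side, divided by the total scored. Repeat on separate days, using independently conditioned populations as replicates.

5. Run a two-way ANOVA for each strain. The conditioning-by-histamine interaction tests whether the drug changes how much the animals learn. Report the size of that change with its confidence interval.

6. Confirm that the pilot controls hold, with normal learning without the drug and normal attraction after the drug alone. Wild-type learning should be unaffected by histamine.

If both lines repeat their defect, conclude that AIB activity during conditioning is required for normal salt learning under these conditions. Agreement between unrelated promoters makes unnoticed expression elsewhere an unlikely explanation. You do not need the glr-1 line for this claim.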